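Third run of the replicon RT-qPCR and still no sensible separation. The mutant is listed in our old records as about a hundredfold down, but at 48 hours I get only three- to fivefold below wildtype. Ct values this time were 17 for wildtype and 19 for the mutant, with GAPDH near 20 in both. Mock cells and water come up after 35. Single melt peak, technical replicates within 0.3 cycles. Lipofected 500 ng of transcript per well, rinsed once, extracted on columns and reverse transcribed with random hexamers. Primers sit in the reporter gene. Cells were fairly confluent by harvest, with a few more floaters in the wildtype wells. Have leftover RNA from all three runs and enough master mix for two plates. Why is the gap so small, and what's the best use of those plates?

The likeliest cause is leftover input RNA. Lipofected transcript persists on cells and in endosomes, and reporter primers detect it whether or not it replicates, creating a floor that hides the mutant's defect. Your qPCR looks technically sound, so another identical run will add little.

Template DNA carried over from transcription could create the same floor. Next, wildtype may be underperforming, because confluence suppresses some replicons and the floaters may be your highest replicators. The mutant plasmid could also be wrong, so sequence both templates. Finally, revertants can sometimes outgrow a weak mutant within two or three days, even without spreading between cells.

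I would use the plates this way:

1. Use part of the first plate on wildtype and mutant RNA from all three runs, with and without DNase, each with and without reverse transcriptase. A no-RT Ct within about three cycles of its matched sample means substantial DNA. If DNase opens the gap toward the expected six or seven cycles, you have your fix. If no-RT wells are more than five cycles later, DNA is minor.

2. Save the second plate for a new transfection, since the existing samples cannot establish the input floor. Compare wildtype, mutant and a polymerase-dead replicon at 4, 24, 48 and 72 hours. Use DNase-treated transcripts checked on a gel, try 100 ng per well, and seed cells to stay subconfluent. Wash three times at four hours, and normalize to GAPDH and then the four-hour value. Duplicate qPCR wells for both targets take 48 wells, leaving room for controls and extra transfection replicates at 48 hours.

If the mutant tracks the dead control, its replication is below what this assay can resolve. If it sits well above that control and close to a healthy wildtype, RT-PCR across the mutation from the input and DNase-treated time course samples, then sequence and inspect the traces. Rising wildtype peaks mean reversion or trace contamination, so repeat from a fresh, verified clone. If the mutation holds with no compensatory changes elsewhere in the replicon, the defect really is smaller under your conditions.

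Measure reporter activity in parallel, since it largely ignores trapped RNA, and check whether the old hundredfold figure came from that readout. If you need an RNA measurement and the floor stays high, switch to electroporation.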